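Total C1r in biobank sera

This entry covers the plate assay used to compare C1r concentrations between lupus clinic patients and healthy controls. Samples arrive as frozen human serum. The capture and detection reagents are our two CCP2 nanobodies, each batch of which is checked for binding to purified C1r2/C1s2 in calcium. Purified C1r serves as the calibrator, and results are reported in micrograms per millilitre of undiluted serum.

1. Prepare PBS containing 5 mM EDTA, 0.5% BSA and 0.05% Tween-20, without calcium. EDTA is the essential ingredient because it dissociates C1, in which serum C1r's epitopes are probably hidden. The batch check omits C1q, so passing it does not guarantee detection in serum.
2. Dilute sera 1:100 in this buffer, then further to reach the curve. Never substitute ordinary diluent, since dilution alone can leave wells blank despite equilibrium predictions.
3. Make calibrators in the same buffer so that binding conditions match.
4. Allow two hours at 37 °C for capture, then wash and detect. A separate pretreatment has no demonstrated benefit.
5. For each new pair, test serum and purified C1r with and without EDTA, because evidence across binders is scant. Improvement restricted to serum supports unmasking.
6. Include C1s and C1r-depleted serum to reveal cross-reactivity. Both should stay near background.
7. Verify agreement across dilutions, with matched EDTA plasma and at higher EDTA, because obtaining a signal does not prove full recovery.
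8. Reserve untreated serum for C1 activity assays, which EDTA would spoil.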